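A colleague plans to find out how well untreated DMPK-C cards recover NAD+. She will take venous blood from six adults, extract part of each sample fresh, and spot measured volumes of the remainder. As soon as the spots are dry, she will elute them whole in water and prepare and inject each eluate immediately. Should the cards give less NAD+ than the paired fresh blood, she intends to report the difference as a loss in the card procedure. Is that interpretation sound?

The interpretation is sound. Untreated cards give incomplete recovery even without storage, and a shortfall of about a quarter would be unsurprising.

The thing to look for in a plan like this is a wait between elution and analysis. When water eluates from these cards spend a couple of months at −20 °C, their measured NAD+ grows to between about one and a half and three times the starting value. That can hide a recovery loss or turn it into an apparent gain, and it is why eluates destined for the freezer need two volumes of acetonitrile first. Her eluates go directly to analysis, so this storage effect does not enter the comparison.

She can follow the ordinary procedure.

1. Mix each blood sample well, then start the fresh extraction and the spotting together, so that both represent the same material.

2. Record the volume in each spot and elute the entire spot, as planned. This avoids having to estimate the blood content of a punch.

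3. Prepare replicates by both routes, adding internal standard consistently and using calibration appropriate to each extract.

4. Analyse the preparations as they become ready, and express every result per volume of original blood.

5. For each donor, calculate recovery as 100 × card concentration / fresh concentration. The percentage lost is 100 minus that recovery.

6. Report the mean and the spread across donors, together with the card type and drying time.

The resulting figure describes spotting, drying and elution taken together, which is the quantity she wants. She has no need to add a frozen comparison or change cards to answer this question. I would approve the plan as written and have her report any shortfall as a loss in the card procedure.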